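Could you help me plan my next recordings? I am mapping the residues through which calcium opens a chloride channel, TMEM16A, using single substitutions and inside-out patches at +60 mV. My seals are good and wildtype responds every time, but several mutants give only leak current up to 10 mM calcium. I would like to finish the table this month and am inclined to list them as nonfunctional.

That label could misclassify working channels that have merely lost calcium sensitivity. Test them with the activator that such mutations affect least, which wildtype potency will not reveal. Cadmium is about 1,000-fold weaker than calcium on normal TMEM16A, yet it opens mutants unresponsive to 10 mM calcium or strontium, without any added cysteine. After each calcium series, apply 10 mM CdCl₂ without chelators. If current appears, washes out and is absent from untransfected patches, list the mutant as functional with impaired calcium activation. Otherwise, list it as unresolved.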